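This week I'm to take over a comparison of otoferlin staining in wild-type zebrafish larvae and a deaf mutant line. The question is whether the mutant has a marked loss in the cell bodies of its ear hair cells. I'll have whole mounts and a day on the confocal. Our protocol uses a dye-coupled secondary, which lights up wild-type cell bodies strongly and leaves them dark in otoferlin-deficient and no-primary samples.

What I need is a wild-type signal that has room to fall. That is missing with Cdh23 in these cells, where a conjugated secondary labels bundles but leaves even normal cell bodies blank. Seeing a reduction in that pool takes a biotinylated secondary, avidin-biotin-peroxidase complex and fluorescent tyramide.

My target already stains strongly in the very compartment I'm asked about, and the dark controls show that the signal is specific. It starts well above the detection limit, so a marked loss will be visible. Amplifying would add steps without being needed for this question.

I'll fix and stain both genotypes together, with the same antibody mixes and our usual controls. I'll set the microscope so that wild-type cell bodies aren't saturated, and hold those settings throughout. Then I'll outline the cell bodies, subtract background and compare the values larva by larva. Any drop will be reported as reduced staining, since the images won't tell me its cause. I'm going ahead with our dye-coupled secondary.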